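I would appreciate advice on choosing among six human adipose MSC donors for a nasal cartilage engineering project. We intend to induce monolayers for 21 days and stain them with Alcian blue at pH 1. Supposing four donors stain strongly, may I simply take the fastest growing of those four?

Make the choice on tissue built in 3D. In equine cord-derived MSCs, similarly blue monolayers conceal large differences in cartilage production. Whether human adipose donors behave that way is unsettled, so regard your four as unconfirmed candidates.

When you read the plates, note for each donor whether the dye is intracellular or extracellular, without excluding anyone on that basis. It binds sulfated glycosaminoglycans wherever they lie, and these are not specific to cartilage.

Next, put 500,000 cells in 20 µl on each 5 × 2 mm type I/III collagen sponge. After 1 hour at 37 °C, add incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, omitting both factors from controls. Harvest after 28 days at 21% oxygen. Examine safranin O staining, type II collagen protein and COL2A1, ACAN and SOX9 expression, with type I collagen and alizarin red for fibrous and mineralized tissue.

Pick the donor that builds the most cartilage matrix, and use growth rate to break a tie.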